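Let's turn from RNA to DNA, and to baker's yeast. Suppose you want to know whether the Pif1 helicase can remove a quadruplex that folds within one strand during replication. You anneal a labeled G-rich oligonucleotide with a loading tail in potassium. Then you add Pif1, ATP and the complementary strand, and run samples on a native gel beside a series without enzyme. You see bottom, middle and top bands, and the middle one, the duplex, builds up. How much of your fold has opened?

Most people divide duplex by duplex plus the bottom band, which assumes that the bottom band supplied the product. But G-rich DNA can also form quadruplexes between strands, and those yield exactly the same duplex. Your ratio could climb without one intramolecular fold opening.

So identify the bands first. Run folded DNA alone, a duplex marker and DNA annealed in lithium, which should deplete the intermolecular form, usually the top band. Next, add up all the DNA in each lane and plot every band as a fraction of that total. Call the intramolecular fraction m. Your answer is one minus m at time t over m at time zero.

Now ask which band pays for the duplex. Does m fall reproducibly, and further than without Pif1? Then the enzyme is promoting its loss. Does only the top band fall? Then you have no detectable intramolecular unfolding.

The evidence for that second pattern is slim and comes from RNA. Pif1 may well open both forms, and following each band is how you find out.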